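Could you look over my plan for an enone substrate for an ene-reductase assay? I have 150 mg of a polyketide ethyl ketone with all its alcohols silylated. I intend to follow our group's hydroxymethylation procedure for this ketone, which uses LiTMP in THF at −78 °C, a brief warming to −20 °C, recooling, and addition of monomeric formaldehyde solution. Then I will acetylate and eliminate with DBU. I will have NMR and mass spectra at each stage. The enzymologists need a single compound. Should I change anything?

Your plan can stand. The warming would matter if you were adding a larger saturated aldehyde to make a trisubstituted alkene. In that setting, complex ethyl ketones enolized with LiTMP above −30 °C end up as E/Z mixtures despite the DBU step. Your partner is formaldehyde, so the new alkene's terminal carbon carries two hydrogens. It has no E or Z form, whatever the enolate's history.

1. Form the enolate as your group normally does, including the brief period at −20 °C, and recool to −78 °C.
2. Add the formaldehyde solution, using the amount and reaction time in your established procedure. Quench as usual and chromatograph.
3. Pool the hydroxymethyl diastereomers. They differ at the carbon next to the carbonyl, and that stereocenter disappears on elimination, so both lead to the same enone.
4. Acetylate the pooled material. Reasonable starting conditions, taken from the sequence with larger aldehydes, are acetic anhydride (4 equivalents) and DMAP (5 equivalents) in THF at 0 °C for 30 minutes. Confirm that the alcohol is consumed, quench with pH 7 buffer and purify.
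5. Eliminate the acetate. The corresponding conditions are DBU (35 equivalents) in THF overnight at room temperature. Follow your substrate by TLC, then quench with pH 7 buffer and purify.
6. Confirm the mass, the loss of the acetate methyl signal and the survival of the silyl ethers. Check overall purity as you would for any assay compound.

Expect two new vinyl signals, each integrating for one proton. They belong to the two inequivalent hydrogens of the same terminal methylene group, so do not read them as a pair of isomers.

A comparison of enolization temperatures would spend ketone on an E/Z ratio that does not exist for this product. Go ahead with your normal procedure.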